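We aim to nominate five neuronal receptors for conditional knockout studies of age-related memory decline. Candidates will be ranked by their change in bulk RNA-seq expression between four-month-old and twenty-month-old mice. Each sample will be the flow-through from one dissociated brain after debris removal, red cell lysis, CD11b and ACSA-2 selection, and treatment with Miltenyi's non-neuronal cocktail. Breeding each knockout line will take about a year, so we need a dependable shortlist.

Establish which cells are in the flow-through before ranking any receptor. In pilot samples of both ages, use RT-qPCR to compare Map2 and Tubb3 with endothelial Cldn5 and Pecam1, oligodendrocyte Olig2, microglial Aif1, astrocytic Gfap, and pericyte Kcnj8 and Rgs5. Purity can reach 90% or higher, but the column lets through everything insufficiently labeled. If older brains release more vascular cells, an endothelial receptor could top the list and be knocked out in the wrong cell type.

Prepare the samples in ice-cold DPBS containing calcium, magnesium and 0.5% BSA.

1. Centrifuge the ACSA-2-negative fraction (300 × g, 10 minutes, 4°C) and take it up in 80 µL.
2. Label with 20 µL of cocktail for 5 minutes at 2–8°C. If the pilot revealed oligodendrocytes, try removing them with anti-O4 MicroBeads beforehand.
3. Add 20 µL of anti-biotin MicroBeads directly, plus 10 µL of CD31 MicroBeads if the pilot revealed endothelium. Hold for 12 minutes at 2–8°C.
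4. Dilute to 500 µL and apply to a rinsed LS column on the magnet. Combine the effluent with two 1 mL washes.

Purity differs unpredictably among laboratories, and the CD31 benefit is poorly quantified. Confirm it on a divided suspension, with and without those beads. A two-cycle gain in Ct(Cldn5) − Ct(Map2) would mean roughly fourfold less relative endothelial signal. Adjust the bead volume if necessary while monitoring neuronal recovery, and remember that pericytes are not targeted.

Next, measure cell and RNA yields at both ages. A brain may provide hundreds of thousands of cells or only a few tens of thousands. If either group falls short of about 100 ng, build every library with one low-input 3′-end method using unique molecular identifiers.

Only then rank the receptors, flagging any that track residual contaminant markers. Scarce receptor transcripts may be missed, and questions requiring representative subtypes may be better served by sorted nuclei.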